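A living thing's condition changes more slowly than its surroundings, so every test partly measures what came before. Take diatoms receiving DNA from bacteria. Grow them beforehand with a little rich broth and, cell for cell, you can expect about twice the colonies from the same mating procedure. Perhaps the nutrients alter their physiology.

Or take mouse heart fibroblasts. After a few days spread thinly on glass, they may show no measurable calcium entry in response to angiotensin, although crowded cells respond in the same solution. The reason is unknown. What unites these cases is that the deciding difference arises before the assay starts.

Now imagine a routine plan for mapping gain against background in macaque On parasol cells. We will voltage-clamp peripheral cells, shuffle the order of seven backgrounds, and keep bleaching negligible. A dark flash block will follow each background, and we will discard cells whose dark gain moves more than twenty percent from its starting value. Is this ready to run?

Notice that we are asking for the same answer after seven different preparations. The dark block is our mating plate or hormone dose, and the light before it is our growth period. We should suspect that the answer will change in a perfectly sound cell.

Neither diatoms nor fibroblasts can tell us which way. It happens that this circuit suppresses small signals in darkness, leaving gain dependent on flash strength and just short of its maximum. Light seems to leave that suppression weakened, so our rule could reject steady cells while passing deteriorating ones.

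The plan needs amending, because dark gain reports light history along with health. Gather every dark response, at several flash strengths, before the first background. Then establish a reference near 0.05 isomerizations per rod per second, where small responses scale linearly. Revisit it with the same flashes after each background, and discard stretches showing lasting shifts beyond trial-to-trial uncertainty.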